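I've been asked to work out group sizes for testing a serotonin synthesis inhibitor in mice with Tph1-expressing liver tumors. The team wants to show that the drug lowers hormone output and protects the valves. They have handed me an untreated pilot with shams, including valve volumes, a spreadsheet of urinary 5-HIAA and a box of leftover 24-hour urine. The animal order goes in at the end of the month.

What catches my eye is that the only secretion readout is 5-HIAA, and these are mice. It can sit close to sham values while the right valves remodel. With so little excess to suppress, I could demand enormous groups or make an effective drug look inactive.

I need serotonin itself from that box first. I'll spin the thawed urine at 2,000 × g for ten minutes at 4°C, acidify to pH 2–3, and measure unconjugated serotonin by electrochemical HPLC. My endpoint will be ln[serotonin (nmol/L) ÷ creatinine (mmol/L)], which also spares the hearts a needle.

Support for this readout is limited and labs disagree, so I'll verify that it separates our pilot groups and follows tricuspid and pulmonary volumes. If it does, its standard deviation goes into my power calculation, where halving the ratio means a difference of 0.69.

I'll power the valve endpoint separately, take the larger group size, and divide by 0.7 to cover losses. I'll keep 5-HIAA as a secondary outcome.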